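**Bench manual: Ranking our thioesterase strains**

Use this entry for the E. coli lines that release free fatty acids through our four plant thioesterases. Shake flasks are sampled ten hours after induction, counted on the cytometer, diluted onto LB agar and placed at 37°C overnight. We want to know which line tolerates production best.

Counting once the next morning shortchanges slowly recovering lines, which sometimes have far more survivors.

1. Mark overnight colonies and keep every plate, because stressed cells can take about five days to show.
2. Recount daily at room temperature, preventing drying, so latecomers can grow.
3. Continue for at least five days and until every line has two days without additions, because delays differ and five days is only a tentative guide.
4. Rank by final colonies / (mL plated × dilution fraction × total cells/mL), which separates survival from recovery speed.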